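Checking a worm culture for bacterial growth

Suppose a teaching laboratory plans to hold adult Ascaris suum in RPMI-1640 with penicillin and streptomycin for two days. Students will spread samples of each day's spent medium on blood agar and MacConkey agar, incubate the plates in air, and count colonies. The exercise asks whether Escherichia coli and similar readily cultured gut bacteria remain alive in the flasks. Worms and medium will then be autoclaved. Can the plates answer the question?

Colony counts arise when bacteria carried in with the worms survive in the medium and multiply on agar. A plate therefore reports on organisms that can grow under the conditions provided.

That limit matters when spent medium is saved as a source of extracellular vesicles. Mycoplasma rarely grow on routine agar, and they end up in the same fractions as vesicles. Such harvests need a dedicated mycoplasma assay every day in addition to plating.

This class, however, is asking only about ordinary gut bacteria, and nothing will be prepared from the medium. Blood and MacConkey agar suit those organisms well.

Sample each flask aseptically, spread known volumes of serial dilutions, and incubate at 37 °C. Include unused medium as a negative control and a laboratory E. coli strain to show that the plates support growth. Calculate colony-forming units per mL as colonies multiplied by the dilution factor, divided by the mL plated. Record blank plates as "no aerobic growth detected." Go ahead with routine plating as planned.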